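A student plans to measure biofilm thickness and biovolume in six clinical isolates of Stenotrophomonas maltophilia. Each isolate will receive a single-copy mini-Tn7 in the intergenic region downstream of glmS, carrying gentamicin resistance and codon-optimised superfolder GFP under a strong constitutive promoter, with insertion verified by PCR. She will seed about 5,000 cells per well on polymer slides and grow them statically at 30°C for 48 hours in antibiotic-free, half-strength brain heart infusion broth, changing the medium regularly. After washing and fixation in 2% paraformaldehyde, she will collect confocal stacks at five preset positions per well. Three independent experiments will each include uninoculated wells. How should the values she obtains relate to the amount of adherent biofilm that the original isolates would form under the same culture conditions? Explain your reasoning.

Mini-Tn7 inserts downstream of glmS without disrupting a gene and is stable without selection, so essentially every cell should fluoresce. Could making GFP and the resistance enzyme reduce biofilm formation? That would require a substantial burden, but a single-copy cassette typically costs at most a few percent in growth rate. There is no antibiotic stress or unlabelled competitor, and over 48 hours with fresh medium, attachment and matrix production matter more than such a small difference. All six isolates also carry the same construct. Her thickness and cell biovolume values should therefore closely represent the adherent biofilm of the original isolates, preserving any substantial differences between them.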